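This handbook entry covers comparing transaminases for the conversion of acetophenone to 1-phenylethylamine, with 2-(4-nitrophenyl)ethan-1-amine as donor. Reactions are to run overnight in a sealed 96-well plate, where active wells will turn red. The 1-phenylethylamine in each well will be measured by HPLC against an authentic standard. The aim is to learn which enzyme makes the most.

When the red precipitate is itself being measured, inverted shaking collects it on a clear seal, which must stay on for every 440 nm reading. Here HPLC measures the dissolved amine, so ordinary handling applies.

1. Shake the plate upright, because the solid's position does not enter the measurement.
2. Unseal and quench all wells together, so that reaction times match.
3. Centrifuge and filter the samples to protect the column.
4. Convert peak areas with the amine calibration, and select the enzyme giving the highest concentration.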